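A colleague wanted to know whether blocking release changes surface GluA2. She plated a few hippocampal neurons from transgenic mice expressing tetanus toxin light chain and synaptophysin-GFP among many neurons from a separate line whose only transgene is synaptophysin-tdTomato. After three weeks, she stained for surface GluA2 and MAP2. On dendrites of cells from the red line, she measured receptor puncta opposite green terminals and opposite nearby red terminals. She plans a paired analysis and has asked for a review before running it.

The paired analysis is appropriate.

The question to ask of any such design is whether the neighbors could contain toxin. After sparse viral infection, they can. A weakly expressing neuron may make enough enzyme to cleave VAMP2 without making visible GFP, so its terminals get counted as active and dilute the difference. No brightness cutoff solves that, and the remedy is to compare reporter-positive terminals with those in sister cultures given a reporter-only virus.

Her control terminals, though, are positively identified as coming from mice that have no toxin gene. Even an invisible terminal from the toxin line would lack the red label and stay out of the control group. She can proceed as follows.

1. Confirm the block on parallel coverslips. Green terminals should lack uncleaved VAMP2 and fail to recycle vesicles on depolarization, using a probe distinguishable from both reporters.
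2. Select synapses with the GluA2 channel hidden. Accept only clear contacts with a single green or red terminal, and omit unlabeled or overlapping ones.
3. Continue using dendrites from the red line, which rules out toxin expression in the receiving cell.
4. Measure GluA2 with identical segmentation and background subtraction for both colors, at similar distances from the soma.
5. Compute the green-minus-red difference on each dendrite, then average by cell and by coverslip.
6. Estimate the overall difference and its confidence interval, allowing for variation between independent preparations.

A narrow interval around zero would count against a large local effect, because hidden toxin expression is not diluting the comparison. A clear difference would indicate that the two kinds of input differ on a shared dendrite. As with any mixture of mouse lines, attributing it to silencing assumes comparable genetic backgrounds and labeled neuron types. She does not need to replace her controls.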